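Dear Mei,

Finding more pollutant in a silicone sampler from kidney than in one from brain, you might declare the kidney more contaminated. Yet the sheets also take up pollutant-laden fat, and can take more from one organ than another, possibly because membrane and storage fats enter differently. A small contrast can thus come from a second material, counted along with the first.

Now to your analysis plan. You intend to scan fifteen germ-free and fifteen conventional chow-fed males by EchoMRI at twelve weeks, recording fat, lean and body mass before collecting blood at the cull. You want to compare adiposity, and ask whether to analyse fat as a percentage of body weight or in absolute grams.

Both choices trust that a signal belongs wholly to the substance on its label. If another material contributes, and does so unequally between groups, every figure derived from that signal inherits the bias. The scanner is your sampler, and the bulky contents of the germ-free caecum are its unwanted uptake. Those mice will tend to be assigned fat they don't have, and you could miss a real deficit.

Grams look safer, since a tenth of a germ-free mouse is caecum, but EchoMRI variably mistakes that organ for fat, so the grams are wrong too. Using caecum-free body weight mends only the denominator. Nor should you rescan after removal, which can inflate conventional readings.

Analyse dissected depots as your primary outcome instead. Once someone else has removed and weighed the caeca, have a blinded dissector weigh interscapular brown, inguinal and visceral fat. Fit each as depot mass = intercept + group effect + slope × size, taking size as live lean mass or body mass minus the full caecum.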